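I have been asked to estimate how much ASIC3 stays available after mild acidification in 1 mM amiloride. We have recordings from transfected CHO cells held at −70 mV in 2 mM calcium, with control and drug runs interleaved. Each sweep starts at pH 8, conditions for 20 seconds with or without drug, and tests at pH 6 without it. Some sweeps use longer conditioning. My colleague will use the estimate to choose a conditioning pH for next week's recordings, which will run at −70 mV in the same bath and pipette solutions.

Can I read her answer straight off these curves? That would go wrong if I were carrying them to a very different membrane potential. Amiloride is a charged pore blocker, and its shift of steady-state desensitization nearly disappears at positive voltage, where block weakens, even though its slowing of desensitization persists. For such a prediction I would have to measure each effect at each voltage. An extracellular mutation that removed the shift would be no substitute, since it might disturb gating and leave binding intact.

But she will record at −70 mV, where these data were taken, and in the same solutions. Whatever voltage does to the drug is already included in the curves, and she is making no claim about where it binds. The ordinary analysis is right.

First, I will subtract the baseline and divide each test peak by that cell's reference response from pH 8, checking the bracketing references for rundown.

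Second, I will compare the 20-second sweeps with the longer ones, because amiloride slows equilibration. If they differ, I will use the duration she intends to use and avoid calling the shorter one a steady state.

Third, I will fit each cell's control and drug data to I = 1/[1 + 10^(n(pH50 − pH))]. Both the midpoint pH50 and the slope n stay free, since the drug flattens the curve.

Fourth, I will report the control midpoint minus the drug midpoint, with its uncertainty across cells. I expect roughly half a pH unit, but the size varies between batches, so our interleaved controls are the proper comparison.

Finally, I will evaluate both fits at her candidate pH values and suggest one where the available fractions are well separated. I will label the curves with the voltage, calcium and conditioning time, and send them over.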